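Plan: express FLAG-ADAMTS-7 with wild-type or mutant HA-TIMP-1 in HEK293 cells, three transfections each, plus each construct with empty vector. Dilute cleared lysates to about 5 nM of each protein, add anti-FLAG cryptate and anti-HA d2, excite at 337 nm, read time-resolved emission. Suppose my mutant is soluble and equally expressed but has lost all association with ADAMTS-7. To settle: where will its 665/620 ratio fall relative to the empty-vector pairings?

Transfer needs cryptate and d2 within roughly 10 nm. Could chance proximity or the detection reagents supply that without binding? At 5 nM, molecules are roughly 700 nm apart, and antibodies at the usual nanomolar concentrations are also too dilute for appreciable random transfer. FLAG and HA have no meaningful affinity for each other. The empty-vector wells contain the same antibodies and comparable lysate, so they share any reagent background, including cryptate emission leaking into the 665 nm channel. Only a complex should raise the signal further, as expected for wild-type TIMP-1 if it binds. The mutant's 665/620 ratio will fall at the empty-vector baseline, within replicate scatter.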